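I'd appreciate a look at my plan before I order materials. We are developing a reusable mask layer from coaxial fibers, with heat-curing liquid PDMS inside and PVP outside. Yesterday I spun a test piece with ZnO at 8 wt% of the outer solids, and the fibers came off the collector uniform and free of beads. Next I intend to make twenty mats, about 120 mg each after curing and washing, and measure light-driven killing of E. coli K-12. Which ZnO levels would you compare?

What catches my eye is that your ZnO sits against silicone that is still liquid. That arrangement can yield a film that passes almost no air once it is cured and the PVP is gone. Your uniform fibers show only that the shell formed well. Most of the oxide may wash away, leaving around 1 wt%, and the mat can still be fused. The mechanism is unsettled and the evidence is limited to this combination of materials, so cure and wash yesterday's piece and measure its airflow to see for yourself.

For the twenty mats, move the ZnO to the end of the process.

1. Use an outer solution with no particles, and collect on a mesh heated to 100 °C. Reserve several mats as controls, since perhaps half of even plain mats may miss your airflow target.
2. Allow 24 hours at that temperature for curing.
3. Dissolve away the PVP in three changes of ethanol.
4. Place each mat, still on its mesh, in 0.3 mg/mL ZnO in isopropanol. Compare supplies of 5%, 10% and 14% of mat mass. Bath volume equals mat mass times that fraction, divided by concentration, giving you 20, 40 and 56 mL. Going far higher invites aggregates.
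5. Irradiate in the bath at 365 nm and 5 mW/cm² for two hours, then rinse and dry.

Image the finished layers and look for approximately 80–180 L/(m²·s) at 100 Pa before growing any cultures. An unbreathable film can kill bacteria very effectively, so your assay would never reveal the failure.

Judge killing against plain mats given identical UV exposure, and keep the lowest dose that meets your needs. Expect roughly 3–7 wt% to stay attached, with possibly little activity at the bottom and more erratic airflow at the top. Finally, measure submicron filtration. The alcohol baths dissipate charge, and a single layer may catch only about two thirds of those particles.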